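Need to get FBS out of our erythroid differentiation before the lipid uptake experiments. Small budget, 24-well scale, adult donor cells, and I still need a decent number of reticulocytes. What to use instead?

I'd expand in IMDM with 2 to 3% human AB plasma plus 3% AB serum, then differentiate in human plasma-like medium (HPLM) with 2% human serum, since IMDM itself can limit enucleation. Human serum contains lipoproteins too, so use defined medium for the uptake assay.

1. Supplement the IMDM with holo-transferrin (200 to 500 µg/mL), insulin (10 µg/mL), heparin (3 U/mL) and EPO (3 U/mL). Include SCF (10 ng/mL) through day 11 and IL-3 (1 ng/mL) through day 7, counting from CD34 seeding.
2. Switch the expanded erythroblasts to HPLM with just the serum, holo-transferrin (500 µg/mL) and EPO (3 U/mL). Refresh after three and six days, and harvest around eight.
3. Before uptake, wash twice and rest the cells for 2 to 4 hours in base medium with 0.1 to 0.5% fatty acid-free BSA, transferrin and EPO. Keep albumin constant, because it sets the free fatty acid concentration.
4. HPLM is less established, so pilot it beside your FBS condition and IMDM throughout (harvested around days 18 to 21) in duplicate wells, comparing reticulocytes per input cell.

If you're measuring LDL or cholesterol uptake, overnight incubation in 5% lipoprotein-deficient human serum is a useful alternative, provided viability holds.

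For serum-free differentiation, replace the serum in HPLM with LDL (10 µg/mL) or cholesterol (2.5 µM, solubilised with 0.1 mg/mL methyl-β-cyclodextrin), expecting similar or slightly lower yields. Fallbacks needing some optimisation are IMDM with 1% BSA, the same factors and a cholesterol-containing lipid supplement, or StemSpan SFEM II if affordable. Don't omit lipids throughout, because cholesterol-starved erythroblasts die within days.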